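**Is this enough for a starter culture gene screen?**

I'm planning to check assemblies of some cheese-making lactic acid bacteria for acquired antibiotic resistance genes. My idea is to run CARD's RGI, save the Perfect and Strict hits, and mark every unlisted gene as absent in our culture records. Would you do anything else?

Treating unlisted genes as absent overlooks close matches that narrowly fail CARD's bitscore cutoff. Online RGI of 2023–2024 labels a complete, 99%-identical floR variant in *Flavobacterium psychrophilum* Loose, so output like yours drops it unless it's nudged to Strict. I have a suspicion that dairy bacteria could get caught out too.

Test your settings on known carriers of the variants you care about. If they're missed, or you have none, my first stab would be `--include_loose`, picking out high-identity, nearly full-length alignments and comparing with ResFinder, imperfect matches included. Hold off on "absent" until you've looked.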